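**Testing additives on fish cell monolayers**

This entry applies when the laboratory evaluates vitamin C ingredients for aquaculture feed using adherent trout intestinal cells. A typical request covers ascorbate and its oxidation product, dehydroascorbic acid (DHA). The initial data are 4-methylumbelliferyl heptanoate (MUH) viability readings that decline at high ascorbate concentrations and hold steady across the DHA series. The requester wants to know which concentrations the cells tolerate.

Confirm an unchanged DHA reading with sulforhodamine B (SRB) staining and cell counts before approving any concentration. MUH represents cell number only when each cell's esterase activity stays constant, and it can conceal a sizable DHA effect. That warning rests on limited glioblastoma evidence, so the steps below establish whether it applies to trout cells.

1. Prepare one plate for 24 hours and another for 48, because fixation ends the culture. Include blanks, and keep untreated wells within both linear ranges, since saturation hides differences.
2. Count parallel wells by imaging from before dosing onward. This gives a measure independent of enzyme activity.
3. Wash with PBS and add 100 µg/mL MUH in medium lacking serum and phenol red, which interfere with the reading. The mammalian protocol uses 37 °C for up to an hour. For heat-sensitive trout cells, use their culture temperature and verify linearity. Read at 355 nm excitation and 460 nm emission.
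4. At once, wash twice with cold PBS and fix with 10% trichloroacetic acid at 4 °C for 30 minutes. Using the same wells removes seeding differences from the comparison.
5. Give four water rinses, dry, and stain with 0.4% SRB in 1% acetic acid for 10–30 minutes. Rinse in 1% acetic acid to remove unbound dye.
6. Dry, release the dye with 10 mM Tris base, and measure absorbance at 520 nm, subtracting 620 nm to correct for background.
7. Report both assays at each dose as 100 × (treated − blank) / (untreated − blank), so that they share a scale.
8. Where SRB and counts fall without MUH, judge tolerance from SRB and counts. Agreement for ascorbate does not carry over to DHA.
9. Use a dead-cell stain before reporting lethality, because slower growth also leaves fewer cells.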